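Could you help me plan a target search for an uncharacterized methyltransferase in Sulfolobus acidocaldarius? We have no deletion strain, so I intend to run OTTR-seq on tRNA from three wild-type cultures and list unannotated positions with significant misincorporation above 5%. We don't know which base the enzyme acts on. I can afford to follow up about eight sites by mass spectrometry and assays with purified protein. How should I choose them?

Your rule could spend those eight slots on unmodified sites. In archaeal OTTR-seq, G and C positions without known modifications often clear 5%, even with significance against their own base's background.

First see how often established unmodified positions of each base pass in your libraries. Using mature tRNA reads, test sites with a beta model against their base's 75th-percentile rate. Require adjusted p < 0.05 and, initially, rates above 10% for G/C or 5% for A/U. Hold weaker significant sites in reserve, and choose your eight from those meeting both requirements.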